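It would be easy to call mouse β3a, an accessory subunit of the BK potassium channel, inactive. Frog oocytes given equal amounts of its RNA and that of human β2 produce currents resembling β2 alone. Yet β3a works well by itself. Why it loses in company is unknown.

A correct peptide can likewise vanish from a mass spectrometry search. If the database includes many doubtful predictions, wrong sequences of equal mass capture its spectra. In both cases, something capable underperforms once it has rivals, although no common mechanism is implied.

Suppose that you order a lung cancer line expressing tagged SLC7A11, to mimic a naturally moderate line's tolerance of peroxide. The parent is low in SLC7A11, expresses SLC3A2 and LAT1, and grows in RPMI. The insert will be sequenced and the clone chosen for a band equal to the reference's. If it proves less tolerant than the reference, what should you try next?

Your protein also works among rivals, so the amount supplied may overstate the amount in service. Like the peptide needing its spectra, SLC7A11 needs SLC3A2, which other transporters also use to reach the surface. Equal bands may therefore mislead much as equal RNA doses do. You could decide that cystine import doesn't explain tolerance without ever having matched it. Doubtful database entries can be deleted, but your cells need their other transporters, so we advise titrating upward, as one would with β3a.

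Even at moderate expression, introduced SLC7A11 tends to transport less per unit of protein than native SLC7A11, probably because of that contest for SLC3A2. There is no established correction factor. Request a series extending well above the reference band, and assay it unstressed beside the parent and reference, using 5 µM cystine and 0.04 µCi of [14C]cystine per well of a 12-well plate. Check linearity and erastin sensitivity. Repeat your challenge with the clone that matches in uptake per cell, expecting its band to be darker.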